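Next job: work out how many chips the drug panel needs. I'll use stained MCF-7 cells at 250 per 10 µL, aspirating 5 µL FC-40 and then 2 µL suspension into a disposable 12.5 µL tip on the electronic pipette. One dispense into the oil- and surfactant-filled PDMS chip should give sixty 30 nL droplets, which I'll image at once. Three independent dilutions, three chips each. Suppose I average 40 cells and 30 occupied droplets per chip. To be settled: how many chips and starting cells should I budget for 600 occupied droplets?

I'll start with the cell balance. At 25 cells per µL, each 2 µL load contains about 50 cells. Sixty 30 nL droplets hold 1.8 µL, so perfect loading would capture 45, and I am seeing 40.

Could I be losing much of the sample on the hydrophobic tip or in the chip? The counts limit that loss to about five cells beyond the five in the untrapped volume. Overall recovery is 80%, and that loss is already included in my measured yield, so I shouldn't correct for it twice. Clumping or uneven loading could also reduce occupancy, but 40 cells randomly spread over 60 droplets should occupy about 29. My 30 agrees well, giving no sign of a substantial problem.

That leaves 600 divided by 30, or 20 chips, consuming 40 µL of suspension and 1,000 cells. Occupancy should vary by roughly four droplets per chip, or about 17 over 20 chips, so exactly 20 would fall short about half the time. Two extra chips comfortably cover that variation.

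My baseline is therefore 20 chips and 1,000 cells, and I'll budget 22 chips and 1,100 loaded cells for about 660 occupied droplets. I'll prepare around 60 µL, containing 1,500 cells counted after staining, to leave enough in the tube for pipetting, and remix between loads. Occupied includes droplets with several cells, and only about 20 per chip will hold exactly one.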